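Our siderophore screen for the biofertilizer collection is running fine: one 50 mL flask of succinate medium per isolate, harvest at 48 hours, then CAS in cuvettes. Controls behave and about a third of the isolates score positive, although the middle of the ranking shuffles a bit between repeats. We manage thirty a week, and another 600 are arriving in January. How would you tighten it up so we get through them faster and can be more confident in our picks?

I'd move to 96-well deep-well cultures and a plate reader, add a second carbon source, then use your flasks only to confirm the best isolates. Your assay sounds healthy, and some shuffling in the middle is expected when isolates differ by less than the variation between runs. Succinate alone can miss good producers, though, because some make little on it and plenty on glucose, while others do the reverse.

Run your succinate medium alongside a version with 20 mM glucose instead. Grow 0.5 to 0.8 mL in 2 mL square polypropylene wells under breathable seals. Shake at about 300 rpm on a 25 to 50 mm orbit, or 800 to 900 rpm on a 3 mm orbit, with humidity if available. Inoculate at about 1% from precultures in the matching medium to even out the inocula and limit iron carryover. With 80 isolates per plate, you have room for sterile blanks and known strong, middling and negative strains. All 600 fit on eight plates per medium, so three independent runs should take three to six weeks, depending on shaker space. Make glycerol master plates at the outset, and vary positions between runs.

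At 48 hours, read OD600 on an aliquot and spin the plates at about 3,000 g for 15 minutes. Mix 100 µL of supernatant with 100 µL of CAS reagent and read at 630 nm after a fixed time, keeping your current incubation. Dilute anything near saturation in medium, or your best producers will all look alike. Express results against desferrioxamine standards in each medium, using each plate's middling reference to correct for drift. Examine both total activity and activity per OD, remembering that very poor growth inflates the latter.

Before January, run thirty previously scored isolates this way, which will also show how much glucose changes your ranking. If the strong and negative groups stay apart on succinate, you are ready. If growth or production drops, reduce the volume for better aeration, or use 24-well blocks with 2 to 3 mL, which also suit clumping isolates. A second reading at 72 to 96 hours will catch slow growers, and those that grow or produce poorly on both media deserve a try on glycerol or sucrose if you have room.

Finally, rank each isolate on its best medium and take the thirty or so that consistently score highest into triplicate flasks of that medium, using 16S sequencing to keep the shortlist diverse and flag potential pathogens.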